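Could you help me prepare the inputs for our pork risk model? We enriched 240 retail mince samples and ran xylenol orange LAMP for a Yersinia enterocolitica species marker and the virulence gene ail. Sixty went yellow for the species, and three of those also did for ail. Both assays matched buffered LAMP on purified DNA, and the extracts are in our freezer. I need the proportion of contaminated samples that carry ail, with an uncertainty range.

Entering 3 out of 60 could understate the risk, and a confidence interval would not cover that bias. Your dye responds to acid, so an ail reaction that amplifies weakly in pork extract may never turn yellow. One primer set can suffer this alone, whatever it did on clean DNA. Settle the numerator before you model it.

1. Thaw the 57 species-positive extracts that were negative for ail, and retest them by qPCR or buffered LAMP. This matters most for your estimate.
2. Check both assays in target-free mince spiked in replicate at 1, 10, 100, 1,000 and 10,000 CFU per portion. After normal enrichment and extraction, compare colour, a gel of the same reactions, and the reference assay. Ladders from unchanged tubes reveal amplification that the dye missed.
3. If the species assay also lags by colour, retest its negatives, and test any new positives for ail.
4. Divide the updated ail count by the updated species count, and attach an exact binomial 95% interval.

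The answer may still be 5%, but treat that input as provisional until the retests are done.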